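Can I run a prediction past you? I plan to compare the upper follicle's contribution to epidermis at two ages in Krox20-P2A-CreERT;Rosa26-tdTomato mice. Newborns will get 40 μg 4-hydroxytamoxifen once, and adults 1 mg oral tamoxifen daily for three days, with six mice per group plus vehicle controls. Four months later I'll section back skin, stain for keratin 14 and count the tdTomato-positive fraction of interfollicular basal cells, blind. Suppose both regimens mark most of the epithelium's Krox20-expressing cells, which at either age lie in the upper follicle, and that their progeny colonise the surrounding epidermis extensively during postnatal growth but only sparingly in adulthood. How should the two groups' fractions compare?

Let's start with what pulse-chase tracing relies on. It is most straightforward in adult tissue of steady size, with a driver confined to one compartment and a pulse much shorter than the chase. We need to see whether growing skin keeps those properties.

Newborn skin certainly isn't of steady size, so we might worry that expansion dilutes the label. But tdTomato is switched on by a permanent DNA change, and every daughter inherits it. Growth would lower the labelled fraction only if unlabelled cells outgrew labelled ones, and we have no reason to expect that. The two drug regimens differ, but both mark most of the target cells and clear early in a four-month chase, so they leave little room to reverse a large biological difference.

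Next, is the driver confined? If interfollicular cells made a little CreERT, we could label them directly and mistake that for migration. To change the ranking, this would have to mark enough adult epidermis to rival extensive neonatal colonisation. Here the epithelial Krox20 cells lie in the upper follicle at both ages, and the P2A knock-in ties CreERT production to Krox20 translation, so that is unlikely. Vehicle controls would reveal drug-independent recombination, while a look at skin a few days after dosing would confirm the starting location.

Finally, do the early arrivals last? Once they become basal progenitors, they maintain themselves locally. Some clones disappear and others expand, but their combined share should remain roughly stable.

So we should expect a clearly higher tdTomato-positive basal fraction in the mice labelled as newborns. Their marked cells pass through the period of extensive colonisation, whereas in adults that contribution has already happened, unlabelled, before we give tamoxifen. Adults should show labelled upper follicles with sparse patches in the nearby epidermis. Your assumptions support that direction, though they don't fix the exact percentages.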